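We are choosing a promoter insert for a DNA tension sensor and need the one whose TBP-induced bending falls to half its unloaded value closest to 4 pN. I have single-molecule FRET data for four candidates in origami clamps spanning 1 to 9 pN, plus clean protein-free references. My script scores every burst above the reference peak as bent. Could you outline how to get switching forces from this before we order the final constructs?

Hold the order until you have measured each labelled insert with TBP as a free duplex. Protein and origami together can produce middle-FRET events that your references cannot reveal and your script would score as bending.

If those events form a fraction m of the total, a true bent fraction f reads as f + m(1 − f). With a tenth of events in background, a completely straight sample would look 10% bent. That floor pushes your halfway point towards higher force and could change your choice.

1. Measure every insert on and off origami, with and without TBP. Use the same buffer, concentrations and burst criteria. Assign each insert's unbent and bent positions from its duplex.

2. Prepare clamps with the spring strand cut. These supply your unloaded value and show what the carrier does without tension.

3. Compare extra density across inserts and forces, and with another protein combination. Accept it as background only if it is missing from duplexes and persists on protein-containing origami, even unloaded. Otherwise, or if it varies systematically with force or added factors, keep its area free and examine dye effects, intermediates and exchange on the burst timescale or faster.

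4. For confirmed background, normalise the histograms and estimate its area where the outer peaks are well separated. Fit origami samples containing protein with unbent and bent Gaussians plus a middle one held at that area. Fit the references with one Gaussian.

5. Compute f = A_bent/(A_bent + A_unbent), and interpolate the force where f reaches half its unloaded value.

6. Review all residuals, then repeat the ranking with plausible smaller and larger background areas. Take particular care with any insert whose real bent peak overlaps the background, because its areas will be less certain. If the winner changes, these data do not settle the choice.

Record the fixed component and controls with your calibration. Its origin is unknown, and its exclusion rests on those controls, so recheck it in the final sensor.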